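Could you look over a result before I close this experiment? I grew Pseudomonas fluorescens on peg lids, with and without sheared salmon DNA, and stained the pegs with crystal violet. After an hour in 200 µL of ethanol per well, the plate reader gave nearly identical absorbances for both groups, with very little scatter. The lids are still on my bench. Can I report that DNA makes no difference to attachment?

Reading one ethanol extract assumes that both groups surrender the same share of their stain. DNA-treated biofilm may keep more on the pegs, hiding an increase however well replicates agree.

Drain those same lids and put every peg, including controls and clean-looking ones, into 200 µL of 10% (v/v) acetic acid for one hour, covering the stained zone. Read at 570 nm against the acid, then compare the groups for each extract and report both. If treated pegs release more into acid, your matching readings concealed a difference in bound dye.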